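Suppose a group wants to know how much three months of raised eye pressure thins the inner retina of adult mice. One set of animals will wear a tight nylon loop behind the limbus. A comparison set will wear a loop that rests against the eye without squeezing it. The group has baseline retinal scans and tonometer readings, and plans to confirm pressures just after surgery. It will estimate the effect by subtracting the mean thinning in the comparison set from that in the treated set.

Let S be the thinning caused by surgery, thread and time, and D the thinning caused by pressure. Treated eyes lose S + D. If a fraction f of controls develops similarly damaging hypertension, controls lose S + fD on average. Subtraction gives (1 − f)D, so if half the controls are affected, half the effect disappears.

A reading after surgery cannot show that f is zero. In rats, even fully grown ones, a flat loop that admits forceps can leave pressure normal at first and double it within three to five weeks. Whether mice respond this way needs checking. The procedure must therefore keep f small and also measure it.

1. Tie control loops very loosely, with gaps visible above the conjunctiva after the final throw, and redo any that lie flat. The rat recipe uses 8-0 nylon, five or six subconjunctival anchors 1.5 mm behind the limbus, and a slipknot with three simple throws. Adapt the dimensions to mice.
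2. Since no gap size is established, photograph pilot eyes, track them for five weeks or longer, and reproduce the fits that stay normotensive.
3. Tighten treated loops until forceps no longer slip under easily. A two-minute reading confirms their spike but cannot clear the controls.
4. Since f can grow with time, measure every mouse weekly to the end, awake and at one time of day.
5. Define failure in advance. For rats, a workable rule accepts shams with at least 80% of readings under 20 mmHg. Adjust this to mouse baselines, examine individual trends and report exclusions.
6. Budget extra animals, since loose loops can also fail and fellow eyes are not independent.

Analyze any deliberately flat group separately, because gradual and abrupt hypertension may provoke different inflammation. Finally, S need not be zero, so retain the sham comparison alongside baseline, particularly if you also test vision.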